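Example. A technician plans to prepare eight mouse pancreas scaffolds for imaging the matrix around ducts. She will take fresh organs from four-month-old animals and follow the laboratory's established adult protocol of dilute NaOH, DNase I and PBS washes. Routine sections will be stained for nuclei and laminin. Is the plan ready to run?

Whenever cells are removed and shape matters, one should ask whether what remains can bear its own load. Embryonic and newborn pancreatic scaffolds collapse, probably because their matrix is unfinished, and so those tissues receive 5 minutes in 5 mM EDC to crosslink them first.

That vulnerability belongs to immature tissue, however, and is already fading two weeks after birth. At four months these animals are fully adult, and the protocol is being used on the kind of tissue for which it was established. The plan is ready. She should run it as written, with no added crosslinking, inspect the routine sections and proceed to image the ducts.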